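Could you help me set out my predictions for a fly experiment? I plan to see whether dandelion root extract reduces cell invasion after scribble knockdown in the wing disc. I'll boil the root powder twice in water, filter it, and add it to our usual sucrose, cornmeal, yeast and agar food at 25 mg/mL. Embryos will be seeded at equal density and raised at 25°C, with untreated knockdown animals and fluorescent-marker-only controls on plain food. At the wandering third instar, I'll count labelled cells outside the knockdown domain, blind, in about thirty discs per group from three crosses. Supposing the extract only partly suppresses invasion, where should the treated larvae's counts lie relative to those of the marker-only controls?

The prediction depends on what each control measures. Marker-only discs have normal polarity and a sharp expression boundary, so they should show few or no labelled cells outside the domain. They define the background from stray expression and scoring ambiguity. Scribble knockdown adds a population of cells that delaminate and move away, and partial suppression removes only some of that excess.

One possible complication is that the extract alters growth or developmental timing. Boiled dandelion root supplies inulin and bitter compounds, which could affect nutrition or feeding and hence the time available for invasion. However, 25 mg/mL is a modest addition to a complete food, and collecting wandering larvae roughly matches developmental stage. A delay might shift the apparent size of the effect, but it would have to eliminate essentially all the excess cells to bring counts down to background. Recording time to wandering and disc size would reveal a substantial shift.

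Another possibility is that treatment weakens driver activity or shrinks the labelled population, leaving fewer cells to count. Falling below the marker-only controls would require a severe loss of labelling, which would be obvious within the domain itself. Nothing about this preparation makes that likely, and domain area and brightness can be checked in the same images.

The treated larvae's counts should therefore lie above those of the marker-only controls and below those of the untreated knockdown animals. As a purely illustrative example, if marker-only discs average one cell and untreated knockdown discs average twenty-one, suppressing half the excess would give about eleven. Individual treated discs may overlap either group, but the treated average should remain above the marker-only baseline, approaching it as suppression becomes more complete.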